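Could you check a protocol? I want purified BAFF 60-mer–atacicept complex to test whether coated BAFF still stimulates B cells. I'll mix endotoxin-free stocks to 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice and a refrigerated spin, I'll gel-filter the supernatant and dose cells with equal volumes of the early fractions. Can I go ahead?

Most people would ask about endotoxin activating the B cells, but your stocks are free of it.

My concern is that you leave part of the sample behind and then treat the rest as the whole. When the thing you want gathers in the abandoned part, its absence gets mistaken for biology. Crab physiologists face this with a molting hormone stored in small, easily torn regions of an organ: losing those during dissection looks like hormone release.

Your torn region is the pellet. The early fractions would hold almost no BAFF, and unresponsive cells would seem to prove neutralization when they had received little but buffer.

With excess atacicept, BAFF 60-mer comes almost entirely out of solution on ice. Nobody knows why, but although it looks permanently crosslinked, it dissolves at room temperature into intact, coated particles. Chill and rewarm a little to see this for yourself. Then save the pellet from your cold spin and redissolve it in the same buffer on the bench. Keep any further spin, the column, its buffer and the fractions at room temperature. Confirm both proteins in the early peak by SDS-PAGE, and dose by measured protein.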